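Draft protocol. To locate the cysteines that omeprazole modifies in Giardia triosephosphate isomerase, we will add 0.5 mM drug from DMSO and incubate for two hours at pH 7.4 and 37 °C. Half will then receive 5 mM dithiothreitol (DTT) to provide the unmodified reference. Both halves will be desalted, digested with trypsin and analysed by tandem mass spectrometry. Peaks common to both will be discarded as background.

Comments. The reference is made by undoing the treatment, so it is blank only if the expected bond has formed. That expectation comes from a pathway with an activating step that this protocol doesn't contain. Outside its usual pathway, a compound can yield a sturdier product, which then appears in sample and reference alike.

Here the missing step is exposure to acid, and the expected bond is a disulfide. Subtracting shared peaks would throw away the very peptides you want.

Unacidified omeprazole forms cysteine adducts on this enzyme that outlast DTT, which halts inactivation without restoring activity or free thiols. They are probably thioethers at benzimidazole carbon 2, often lacking the pyridine portion, though the structure is less certain than the resistance. Please revise as follows.

1. Make the reference from enzyme given DMSO alone.
2. Count thiols before and after 15 minutes with 5 mM DTT. Centrifuge, desalt and remeasure protein first, then use Ellman's reagent in SDS.
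3. Reduce another aliquot under denaturing conditions to test for a buried disulfide.
4. Search the DTT-treated sample for both benzimidazole-only and two-ring adducts. Simple methoxybenzimidazolyl substitution predicts +146.05 Da, but the assignment is unsettled, so allow for about +148.06 Da too.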